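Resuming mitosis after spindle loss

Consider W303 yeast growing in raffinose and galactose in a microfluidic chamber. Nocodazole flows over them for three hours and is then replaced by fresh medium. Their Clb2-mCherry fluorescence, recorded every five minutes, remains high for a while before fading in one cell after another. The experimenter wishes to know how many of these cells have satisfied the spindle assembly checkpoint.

Image Mad2-GFP in the same cells, and classify each by whether Mad2 is still localized when Clb2 begins its sustained fall. Among cells that degrade Clb2 fully, localization exceeding 1.1 times the highest G1 value marks slippage, while anything lower marks satisfaction.

Expect slippage in roughly half or more, although the share must be measured for each protocol. Kinetochores reattach slowly, and APC/C often fires before they finish, so counting every fading cell can overstate satisfaction twofold or worse. Without Mad2 images, report only the onset of Clb2 degradation and state that attachment is unknown.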